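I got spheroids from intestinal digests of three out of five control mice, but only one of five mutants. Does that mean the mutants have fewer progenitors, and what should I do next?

Not yet. Three of five against one of five is well within chance (Fisher's exact p is about 0.5), and with two controls failing, the prep itself is too unreliable to show a difference.

- Get controls working consistently first, by standardising the segment and digest and adding 10 µM Y-27632 and a Wnt source if your spheroid type needs one. Collagenase/dispase digests of crypt-depleted adult small intestine often fail when mixed straight into Matrigel. If that's your prep, let cells attach to set gel in liquid medium for an hour, remove the liquid, then cover with gel. Check the benefit against domes using split control digests.
- Process littermate pairs together, blinded, and plate equal numbers of live epithelial cells or crypts in at least three wells.
- Score spheroids per number plated, treating each mouse as one replicate. Start with five or six per genotype.

If mutants still form fewer, that could reflect survival or growth rather than progenitor number. Replating established spheroids at equal density, alongside Olfm4 (small intestinal crypt stem cells) and Ki67 staining of tissue, will help separate those.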